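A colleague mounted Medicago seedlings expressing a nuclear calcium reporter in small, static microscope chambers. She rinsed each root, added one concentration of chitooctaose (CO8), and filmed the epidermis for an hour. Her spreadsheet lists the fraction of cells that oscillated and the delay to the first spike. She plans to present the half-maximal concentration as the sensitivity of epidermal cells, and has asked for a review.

The scoring is reasonable, but the conclusion assumes that the added dose persists. Expect Medicago root chitinases to consume roughly half the CO8 in 10 minutes, depending on tissue amount and chamber volume. The products are weaker elicitors, and those under four residues trigger no oscillations. A low dose may thus fade before a cell starts spiking. Her rinse cannot stop fresh secretion, and no simple multiplier will repair the data, because the longer fragments retain activity.

I recommend repeating the imaging as follows.

1. Prepare 1 mM acetazolamide to inhibit the chitinases, making sure it is fully dissolved. Prepare a vehicle control at the same pH and DMSO content, ideally 0.1%.
2. Let mounted roots recover, then bathe them in either solution for 30 minutes.
3. Exchange the bath for CO8 made up in that same solution. This step matters most, since the inhibitor must remain at 1 mM throughout filming.
4. Start imaging at once. Use a fresh root per dose, spanning about 0.1 nM to 10 µM and adjusting to reach both plateaus. Include chambers without CO8 in each arm. Acetazolamide alone should cause no oscillations.
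5. Correct each arm for its own background, and fit responding fraction = bottom + (top − bottom)/(1 + (EC50/dose)^h), letting the maxima differ.
6. Analyze the stock and timed bath samples from both arms by MALDI-TOF in 2,5-dihydroxybenzoic acid, looking for CO8 and shorter products.
7. Test the drug on a flg22 response, since it also inhibits carbonic anhydrases. A change would point to effects beyond preserving CO8.

She should expect earlier spiking and responses at lower doses with the inhibitor. Both EC50 values belong in her report. The untreated value describes the root with its enzymes at work, while the treated value better approximates the cells' sensitivity, though protection remains incomplete.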